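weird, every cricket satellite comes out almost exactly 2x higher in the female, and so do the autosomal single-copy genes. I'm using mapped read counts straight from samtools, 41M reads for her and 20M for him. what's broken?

Nothing is broken. You have 2.05 times as many reads from the female (41M against 20M), and samtools reports raw counts, so anything equally abundant in both animals should come out about twice as high in her. Your autosomal single-copy genes doing the same thing confirms that it's sequencing depth.

For a quick look, divide each female to male ratio by 2.05. For the final numbers, divide each satellite's count by the summed counts for the autosomal single-copy genes in the same animal, then compare the sexes. That baseline is a little better than total reads because most crickets are XX/X0 with a large X, so autosomes make up a slightly smaller share of the female's DNA. There's no need to resequence or downsample. Just count both libraries the same way, for example with samtools view -c -F 2308 to exclude unmapped, secondary and supplementary records. Don't filter the satellites on mapping quality, since repeat reads often map equally well to several positions.

After normalising, autosomal families should sit near 1 and families confined to the X near 2, which would be about 4 in your raw counts. Since all of yours are near 2 before correction, none looks strongly concentrated on the X, though some could have a modest share of their copies there. A few X-linked genes, if you know any, would make a good positive control.

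If you're going on to FISH, choose families by abundance, and don't chase small leftover sex differences, because array sizes vary between individuals anyway.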